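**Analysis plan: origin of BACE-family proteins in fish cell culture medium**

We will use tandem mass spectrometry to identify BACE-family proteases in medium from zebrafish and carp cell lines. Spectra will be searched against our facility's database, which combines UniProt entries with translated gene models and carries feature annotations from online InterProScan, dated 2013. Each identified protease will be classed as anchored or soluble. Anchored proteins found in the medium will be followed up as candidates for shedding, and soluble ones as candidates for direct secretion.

**Rationale.** Anchor status will be predicted afresh before any release route is proposed. In practical use on this family, the 2013-era online service omitted terminal transmembrane helices from sequences with an identical UniProt entry. Joining our identifications to the stored features could therefore make a shed membrane protease appear to be a secreted one.

**Procedure.**

1. We will retrieve the full database sequence for each identified protease. The observed peptides alone are insufficient, since a shed fragment may not include the anchor.

2. Each sequence will be compared with UniProt by its residues, including those derived from gene models. An exact match with no stored helix will be entered as "anchoring undetermined", however well the current InterProScan performs.

3. TMHMM and SignalP will be run directly on the unmodified sequences. This is the essential correction. As the set will be small, we will process all identified family members together.

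4. Should direct runs be unavailable, we will send InterProScan a working copy of each undetermined sequence with a single conservative substitution, sited outside hydrophobic segments and distant from both termini. The position and replacement will be documented. Edited copies will never enter the spectral search database.

5. Gene models will be examined for truncation using BLASTP alignments to homologs and transcript evidence. Those lacking a terminus, with no anchor in the available sequence, will remain unclassified.

6. Helices will be interpreted by location. Those at the N-terminus will be assessed as possible signal peptides, and those C-terminal to the catalytic domain will count as evidence of anchoring.

**Decision rule.** Proteases with a predicted anchor will enter the shedding follow-up. A protease will enter the secretion follow-up only if the new transmembrane prediction covers its entire sequence and finds no anchor.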